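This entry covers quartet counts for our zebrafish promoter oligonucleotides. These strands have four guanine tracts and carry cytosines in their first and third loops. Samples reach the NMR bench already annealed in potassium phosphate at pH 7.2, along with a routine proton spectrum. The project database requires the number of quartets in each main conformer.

1. Record the folded sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Near neutrality, protonation exchange in stacked C•C pairs can erase one quartet's iminos, making four quartets resemble three. Cooling may not stop this.
2. Never reanneal, and verify unchanged aromatic conformer ratios, because refolding invalidates the comparison.
3. Find the fullest spectrum, probably below pH 6. Check every strand, since evidence for a general window is thin.
4. Divide that conformer's Hoogsteen imino area there by four times its one-proton area, because peaks can overlap.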